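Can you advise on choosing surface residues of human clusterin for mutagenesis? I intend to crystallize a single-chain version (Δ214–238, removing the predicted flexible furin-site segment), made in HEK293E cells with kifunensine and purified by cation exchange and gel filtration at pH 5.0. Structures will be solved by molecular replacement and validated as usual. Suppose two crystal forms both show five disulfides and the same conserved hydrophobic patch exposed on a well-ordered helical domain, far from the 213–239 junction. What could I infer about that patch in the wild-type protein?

The natural reading is that the patch is also exposed in wild-type clusterin and is a good candidate for a binding surface. Hydrophobic residues are seldom conserved on the outside of a protein without a reason.

What could undo this is the deletion, if removing 25 residues and leaving the chain uncleaved had rearranged the fold or uncovered the patch. However, the segment is predicted to be flexible and is normally cut by furin, so it is unlikely to be holding a distant helical domain in shape. Any strain from joining residues 213 and 239 should be absorbed near the junction. All five disulfides, which link the two chains in the natural protein, have formed, which argues strongly that those parts are correctly aligned. Seeing the same ordered patch in two crystal forms also makes a packing artefact unlikely. The flexible tails might brush against it in the wild type, but that would not change its structure or make it a buried site.

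The straightforward reading therefore holds: the patch is very likely a real surface feature of wild-type clusterin, and you can choose mutations from these structures. Pick conserved residues whose side chains point into solvent in both forms, and change them singly or in small clusters to serine or a charged residue, leaving the cysteines, glycosylation sites and helix-packing residues alone. Testing those mutants in the full-length protein will tell you what the patch does.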